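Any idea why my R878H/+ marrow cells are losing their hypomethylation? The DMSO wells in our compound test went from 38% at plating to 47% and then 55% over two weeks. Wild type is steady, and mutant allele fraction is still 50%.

My best bet is real remethylation caused by the culture itself. R878H/+ cells retain some DNMT3A activity and tend to regain methylation untreated, probably because cytokine culture keeps DNMT3A expression high. The stable allele fraction rules out wild-type overgrowth, while wild type may look steady because it's already near its ceiling. In order of likelihood:

1. The cells are really remethylating. Try shortening the assay to five to seven days or using serum-free medium with SCF and TPO, but check that this reduces drift and still allows rescue.

2. The population has shifted. Differentiation or outgrowth of a more methylated subset would leave the genotype unchanged. Stain for c-Kit, CD11b, Gr-1 and FcεRI (mast cells are also c-Kit positive), and measure the same sorted population each time.

3. DMSO is contributing. This is less likely at 0.1% or below, so stay there and match it across wells.

To separate these, grow untreated and DMSO wells, and measure bulk cells and sorted progenitors on days 0, 7 and 14. A rise only in bulk points to composition, a rise within progenitors suggests remethylation, and a rise only with DMSO implicates the vehicle. Dnmt3a-null cells, if you have them, should barely move. Convert all the DNA together with a 50% methylated standard, since assay drift can hide in a highly methylated control.

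Your compound test may still be usable against same-day DMSO wells. Score it as (treated − DMSO)/(wild type − DMSO), plan replicates for that smaller gap, and check that hits haven't simply changed growth or differentiation. If the gap gets too small, switch to regions that stay hypomethylated in culture.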